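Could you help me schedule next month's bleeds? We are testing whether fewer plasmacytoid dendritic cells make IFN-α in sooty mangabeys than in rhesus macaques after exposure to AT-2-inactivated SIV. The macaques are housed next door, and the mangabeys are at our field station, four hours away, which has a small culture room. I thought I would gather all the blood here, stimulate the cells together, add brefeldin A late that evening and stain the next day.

I would change the evening addition first. Induction is already strong 2 hours after virus, and mangabeys shut it down earlier than macaques. Whatever they secrete before evening is lost to your stain, which would exaggerate the species difference.

1. Set up the mangabey cultures at the station, matching the interval from bleed to stimulation at both sites. The drive alone may substantially blunt their cells.
2. Give cells at 4 million/mL a 30-minute preincubation in 1 ng/mL IL-3.
3. Start wells with 3 µg/mL virus, microvesicles, medium alone or 10 µM CL097.
4. Set a 2-hour timer for each plate, and add 10 µg/mL brefeldin A when it rings.
5. At 18 hours, score IFN-α in live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. Background should be under 2%, and CL097 should turn about half positive.

Neither the cost of travel nor the gain from earlier blocking is well documented. Use your first draw to compare immediate with delayed processing, and to try blocks at 2, 4 and 8 hours.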